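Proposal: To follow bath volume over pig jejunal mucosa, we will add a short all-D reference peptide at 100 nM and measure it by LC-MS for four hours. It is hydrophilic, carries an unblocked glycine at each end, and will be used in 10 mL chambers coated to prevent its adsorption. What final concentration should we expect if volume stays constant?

Review: Sticking to the walls would be most readers' concern, but your coating addresses that.

Mine is that the method needs a reaction rate of zero from a compound merely designed to resist. Suppressed processes often keep enough activity to show under sustained pressure. Fibroblasts whose p53 damage response is supposedly blocked by large T can still mount one after prolonged injury, probably because the block is partial.

Your reference faces hours of peptidase attack, and any digestion would masquerade as dilution by secreted fluid.

You could finish near 12 nM. Terminal glycines have no handedness and can be cleaved off despite D-residues next door, so allow only about twice the L form's half-life, or 80 minutes if that is unknown. Since other groups' results vary, check with a pilot at 0, 30, 60, 120 and 240 minutes. Look for trimming at each end and both, without assuming that the L form's main fragment will dominate. If fragments grow as parent declines, choose another volume marker.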